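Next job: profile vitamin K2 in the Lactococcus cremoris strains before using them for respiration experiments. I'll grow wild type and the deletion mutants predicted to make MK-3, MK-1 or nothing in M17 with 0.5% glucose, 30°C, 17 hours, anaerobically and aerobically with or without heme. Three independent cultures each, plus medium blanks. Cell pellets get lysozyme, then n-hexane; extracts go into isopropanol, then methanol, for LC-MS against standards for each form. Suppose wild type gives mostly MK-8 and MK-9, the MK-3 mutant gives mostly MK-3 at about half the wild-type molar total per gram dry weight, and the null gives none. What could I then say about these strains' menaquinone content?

I could say that the strains have the predicted menaquinone profiles under the conditions where this pattern appears. Wild type contains mainly MK-8 and MK-9. The MK-3 mutant has switched to the short-chain form and holds about half as many menaquinone molecules per gram dry weight. The null has none above the detection limit. The MK-1 mutant will be described from its own measurements.

The comparison most in need of thought is the twofold difference in total, because it compares different molecules. MK-3 and MK-9 need not give the same LC-MS signal per mole, but calibrating each form against its own standard deals with that. Could MK-3 instead have been lost to the medium or left behind during extraction? About half of it would have to go missing selectively. Even with three isoprene units it is very hydrophobic, so it should stay with the membranes in the pellet and partition readily into hexane. It also dissolves well in the alcohols used afterwards. If either form were harder to recover, it would more likely be the long-chain one, which would make the wild-type advantage look smaller. There is no good reason to treat the lower total as an artefact.

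The medium blanks and the null together show that the peaks come from bacterial synthesis rather than M17 or carryover. Dry-weight normalisation allows for differences in yield, including the extra biomass expected from respiring cultures with heme, and three independent cultures give an estimate of the variation.

I will report each form and the total in nmol per gram dry weight, separately for each growth condition, with detection limits. Molar units matter because MK-3 is about half the mass of MK-9, so the same result by weight would read as roughly a quarter. For the respiration experiments, the MK-3 strain goes forward as having both a shorter side chain and a pool about half the size, with the null as the menaquinone-free control.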